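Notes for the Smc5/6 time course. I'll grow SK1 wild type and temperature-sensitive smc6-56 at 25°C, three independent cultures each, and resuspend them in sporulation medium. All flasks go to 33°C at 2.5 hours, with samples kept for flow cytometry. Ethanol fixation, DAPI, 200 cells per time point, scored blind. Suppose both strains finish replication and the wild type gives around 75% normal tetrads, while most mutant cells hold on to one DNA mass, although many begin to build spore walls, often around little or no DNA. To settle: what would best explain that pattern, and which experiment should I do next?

Let's follow the DNA from the start of sporulation to the DAPI image. It is first copied, and flow cytometry says both strains finish bulk replication. Small unreplicated stretches or sister entanglements could escape that measurement, so we keep those as a possibility, though the delayed shift spares some of S phase.

Around this time we warm the flasks. Could heat itself strand the DNA? Meiosis is temperature sensitive, and 33°C is near the upper range for SK1. But heat would have to block division in most cells, and our equally heated wild type makes 75% normal tetrads. It may contribute to the remaining quarter, but it cannot by itself explain the difference between strains.

Next, Spo11 cuts the DNA, and repair joins homologs and sisters through joint molecules. Those links must be removed before chromosomes can part. Smc5/6 helps limit aberrant junctions and promotes their resolution, so this is the likeliest place for our DNA to get stuck. Could the cells simply be arrested in prophase? That would also leave one mass, but it would prevent spore formation. Many of ours build walls, so they have moved on. Prospore membranes grow from the spindle pole bodies and close whether or not chromosomes arrive, leaving the DNA outside. Fixation would hardly create that pattern in just one strain.

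Our best explanation is therefore that unresolved recombination intermediates tether the chromosomes while the meiotic programme continues. Next we should compare smc6-56 spo11-Y135F, which makes no programmed breaks, with both single mutants and wild type under the same shift. We expect the double mutant to regain nuclear division, resembling spo11 alone. We should score DNA separation, since spores without recombination will be mostly inviable anyway. Rescue would justify looking for persistent joint molecules by Southern blot, whereas a continuing block would point to replication or topological links.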